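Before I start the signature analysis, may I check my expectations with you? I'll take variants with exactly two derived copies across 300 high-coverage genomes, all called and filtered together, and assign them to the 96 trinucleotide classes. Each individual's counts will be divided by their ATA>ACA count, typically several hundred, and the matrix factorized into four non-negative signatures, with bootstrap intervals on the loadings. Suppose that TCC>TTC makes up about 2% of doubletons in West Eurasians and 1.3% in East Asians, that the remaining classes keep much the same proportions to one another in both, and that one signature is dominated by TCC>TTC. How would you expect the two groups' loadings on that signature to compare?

I start with what the matrix measures, which is each class's abundance relative to ATA>ACA. If that reference class differed between populations, it would rescale every other entry and could distort the loadings. To erase this contrast, though, it would need to be about 50% higher relative to the other classes in West Eurasians, and your premise holds those proportions steady. Its sampling noise is roughly 5% for a count of 400. That will scatter individuals and may feed a broad background factor, but it will not selectively raise TCC>TTC in one group.

Could something else supply the signal? Calling errors or differences in doubleton age could affect the spectrum, but joint calling at high coverage makes a large artefact confined to this class unlikely. Differences in total doubleton numbers cancel in the division. Without a real TCC>TTC excess, I would expect overlapping loadings, whereas here the normalized value is about (2/98)/(1.3/98.7), or 1.55 times higher, in West Eurasians. That is well beyond the counting noise.

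I would therefore expect clearly higher West Eurasian loadings on the TCC>TTC signature, with well-separated bootstrap intervals for the group means. The loading ratio need not be 1.55, because the other signatures can absorb the TCC>TTC baseline that everyone shares. If they do, this signature will mainly represent the excess, and East Asian loadings could be quite low. The direction is dependable, while the exact ratio depends on how the factorization divides that baseline.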